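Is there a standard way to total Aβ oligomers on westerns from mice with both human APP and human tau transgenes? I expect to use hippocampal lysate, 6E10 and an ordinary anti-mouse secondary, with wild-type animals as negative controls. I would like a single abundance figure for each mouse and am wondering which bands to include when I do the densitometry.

Adding up everything missing from wild-type could overstate your Aβ. Tau-only PS19 mice have a hippocampal 6E10 band near 55 kDa that cannot be human Aβ, as they lack human APP. How far this extends to crosses, other lines and other protocols remains open, so plan for it: take separate readings for each band and leave that one out.

Will that definitely solve it? For this particular miscount, yes, whether the signal comes from 6E10 binding tau (the best guess) or the secondary binding mouse IgG. You may, however, undercount real Aβ.

If you can't spare the band, get tau-only lysate of the same age, region, extraction and tau variant. Run it with experimental and wild-type lysates on two equally loaded blots, one receiving only secondary, and match exposures. This workable check won't name the protein. Follow secondary-only signal with IgG depletion, and 6E10-dependent tau-only signal with tau immunodepletion versus mock. Even if every control is negative, verify with an end-specific Aβ antibody.

Report your figure without the band until you've established that it is Aβ.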